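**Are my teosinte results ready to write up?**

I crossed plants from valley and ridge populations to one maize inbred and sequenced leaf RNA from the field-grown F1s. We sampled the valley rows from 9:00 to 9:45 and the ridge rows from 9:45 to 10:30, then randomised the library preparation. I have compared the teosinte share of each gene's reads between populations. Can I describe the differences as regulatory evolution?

Not yet, because population is confounded with sampling time. Alleles in one cell can follow different morning trajectories, and ninety minutes can alter ratios at more genes than population does. Randomising libraries cannot undo that, and a time covariate would rely on extrapolation. Trends within each group may reveal drift, but finding none does not clear you.

Resample with valley and ridge plants interleaved, ideally planted as neighbours in randomised blocks. Then regress each gene's log2(teosinte/maize) on population, block, team and a cubic of order within team, weighting by precision.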